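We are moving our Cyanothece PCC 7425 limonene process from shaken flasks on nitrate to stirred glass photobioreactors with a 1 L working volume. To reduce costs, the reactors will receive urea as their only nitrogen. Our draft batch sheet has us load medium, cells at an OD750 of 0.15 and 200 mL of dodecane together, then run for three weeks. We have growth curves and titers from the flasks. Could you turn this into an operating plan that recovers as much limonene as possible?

The most important change is to move the dodecane addition to about 72 hours. Your flasks establish tolerance only on nitrate. On urea, the same solvent inhibits dilute cultures of this strain, and that setback lowers later production. The few cells present at first probably make little limonene, so waiting sacrifices little.

1. Make nitrogen-free BG-11 with 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride.
2. Wash the inoculum twice in nitrate-free medium. Start at an OD750 of 0.15 with 1 mM urea and no solvent.
3. Hold the vessels at 30°C, using about 19 µmol photons/m²/s as your initial light setting.
4. At 72 hours, add the 200 mL of dodecane and leave it in place.
5. Feed 1 mM urea approximately every four days. Avoid single doses over 2 mM, which shorten healthy growth, and watch for yellowing after 7–10 days.
6. Log every solvent sample. Calculate titer as (concentration in dodecane × dodecane volume remaining + limonene already withdrawn) ÷ culture volume.

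Before finalizing the batch sheet, run immediate, delayed and no addition in triplicate, over successive batches if vessels are scarce. Include the same treatments with 2 mM nitrate replacing each 1 mM urea, and keep stirring and aeration constant. Divide growth with solvent by growth without it in the same medium. This separates injury by dodecane from weak growth on urea itself. If the ratio stays low despite the delay, try adding the solvent later or inoculating more densely.

Adopt whichever schedule gives the most limonene per liter, because a good yield per cell can disguise a stunted culture. Budget for no more than roughly half the nitrate yield.

Support for the 72-hour figure is limited, and it is unknown whether waiting works through cell density or acclimation to urea. Your reactor runs will have to establish the size of the benefit.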